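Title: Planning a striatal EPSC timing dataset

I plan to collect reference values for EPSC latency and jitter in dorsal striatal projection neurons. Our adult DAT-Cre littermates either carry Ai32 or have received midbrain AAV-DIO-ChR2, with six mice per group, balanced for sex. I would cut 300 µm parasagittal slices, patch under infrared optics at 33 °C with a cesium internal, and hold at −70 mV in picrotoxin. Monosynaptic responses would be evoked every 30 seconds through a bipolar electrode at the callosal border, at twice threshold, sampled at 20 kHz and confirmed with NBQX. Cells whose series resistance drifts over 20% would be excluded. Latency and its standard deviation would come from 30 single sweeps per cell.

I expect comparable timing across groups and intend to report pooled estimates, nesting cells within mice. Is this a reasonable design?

The main issue for pooling is whether the route of ChR2 expression changes the response you are timing. Ai32 and viral delivery can differ in expression level and in which cells are labeled, which would matter greatly for light-evoked latency. Here, however, the stimulus is electrical, so channel density and opening kinetics do not set response onset. Infrared patching light should not appreciably activate ChR2 either. Both groups carry DAT-Cre, so any effect of that allele on dopamine handling is shared, although your reference values will describe that background.

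Only the viral group undergoes surgery, but the injection is in the midbrain, away from the stimulated fibers and recorded synapses. A large effect on striatal EPSC timing seems unlikely. Current could spread into striatum and recruit dopamine axons or thalamic inputs alongside cortical fibers, but this applies to both groups and is compatible with your stated aim of describing electrically evoked EPSCs. NBQX confirms AMPA-type transmission without proving a monosynaptic connection, but striatum has little local glutamatergic circuitry to generate an earlier indirect response. Any later cortical recruitment under picrotoxin should mainly affect the tail rather than the onset.

The measurement itself also looks adequate. Sampling at 20 kHz gives 50 µs steps and roughly 15 µs of rounding noise, which is small beside plausible jitter of a tenth of a millisecond or more. Stimulating at twice threshold limits variability from marginal fiber recruitment, and 30-second intervals leave little short-term plasticity. Single sweeps preserve the variation that averaging would hide, while controlled temperature and the series resistance criterion limit drift. Electrode distance will contribute to latency differences between cells, but nothing in the design ties it to group.

I would go ahead as planned. I am fairly confident that neither expression method poses a material risk to these timing measurements, and pooled estimates with cells nested within mice are reasonable reference values for this preparation under your stated recording conditions.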